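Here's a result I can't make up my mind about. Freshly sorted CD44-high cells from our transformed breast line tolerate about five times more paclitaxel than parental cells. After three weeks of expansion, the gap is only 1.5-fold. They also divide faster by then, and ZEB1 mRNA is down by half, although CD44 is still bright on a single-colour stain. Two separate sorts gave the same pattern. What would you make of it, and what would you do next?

My best bet is that the culture is drifting towards an epithelial, drug-sensitive state, through either conversion or overgrowth by a few faster-growing contaminants. Falling ZEB1 and tolerance across two sorts fit that well. Bright CD44 alone doesn't exclude it, because cells can regain CD24 while retaining CD44.

Faster division could also explain some of the change, since paclitaxel mainly kills dividing cells. Freshly sorted cells may look tolerant simply because they are still recovering.

I'd sort again and test at day 3 and weeks one, two and three, alongside mock-sorted parental cells. Each time, stain for CD44, CD24 and EpCAM, measure ZEB1 and E-cadherin, and run a 72-hour paclitaxel curve from about 0.1 nM to 1 µM. Count cells at dosing and at the end so you can calculate GR50, which corrects for division rate. If the gap disappears after correction, proliferation is the main explanation.

The quickest test is to re-sort a three-week culture into CD24-low and CD24-positive fractions and dose both after equal recovery. If only the CD24-low cells recover the tolerance, the population has drifted.

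Check your expansion medium too. In HMLER-type lines, attached CD44-high cells can produce epithelial cells within two weeks in serum-free mammosphere medium, yet stay stable for about a month in complete medium with 10% serum. This varies between labs and lines, so compare CD44/CD24 in both media during your time course.

Meanwhile, use cells at a fixed time within a week of sorting. If you need more and neither medium holds them, try expanding them as spheres in serum-free medium on ultra-low attachment plastic, checking purity, or re-sort just before use.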